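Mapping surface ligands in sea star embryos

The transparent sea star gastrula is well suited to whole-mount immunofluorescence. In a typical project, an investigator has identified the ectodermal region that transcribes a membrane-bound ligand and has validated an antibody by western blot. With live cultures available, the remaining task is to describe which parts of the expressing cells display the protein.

The fixative determines which parts of a cell remain to be stained. In sea urchins, most Ephrin signal occupies basal cytonemes, projections only 0.1–0.2 µm wide. These disappear in methanol and in formaldehyde prepared with seawater or ordinary buffers. Because cell bodies still label, the loss easily passes unnoticed.

A 20-minute fixation in the cytoskeleton-stabilizing buffer PEM preserves them. A customary formulation contains 100 mM PIPES, 5 mM EGTA and 2 mM MgCl₂ at pH 6.8, with fresh formaldehyde at 4%. Embryos are freed of seawater, whose calcium would consume the EGTA, and receive at least 20 volumes at room temperature. After gentle PBS washes, blocking and staining, the ectoderm is imaged in profile along with at least 15 µm of underlying cavity.

This practice rests on qualitative observations of one ligand in one species, so its value in sea stars must be tested. Spare embryos are fixed in PEM or seawater formaldehyde and stained with phalloidin. The preferred preparation retains long basal projections and an intact blastocoel. Any ligand-positive threads should also contain actin.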